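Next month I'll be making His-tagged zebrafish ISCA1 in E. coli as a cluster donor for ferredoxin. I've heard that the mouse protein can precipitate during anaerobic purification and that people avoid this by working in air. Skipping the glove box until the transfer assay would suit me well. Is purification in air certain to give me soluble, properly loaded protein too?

No, though it's worth trying. Mouse His-ISCA1 can precipitate anaerobically and emerges from air nearly saturated with transferable [2Fe–2S], but your fish protein may behave more like mouse ISCA2, which purifies anaerobically. ISCA1 loading and transfer also vary across labs, so test both. Your assay can remain anaerobic either way.

Purify matched halves of one pellet in each atmosphere. Start with spectra, since air-exposed clusters can change yet stay attached. If only air works, determine the cluster type independently. Otherwise, pick the better soluble, loaded yield when spectra agree, and keep the glove box when they don't.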